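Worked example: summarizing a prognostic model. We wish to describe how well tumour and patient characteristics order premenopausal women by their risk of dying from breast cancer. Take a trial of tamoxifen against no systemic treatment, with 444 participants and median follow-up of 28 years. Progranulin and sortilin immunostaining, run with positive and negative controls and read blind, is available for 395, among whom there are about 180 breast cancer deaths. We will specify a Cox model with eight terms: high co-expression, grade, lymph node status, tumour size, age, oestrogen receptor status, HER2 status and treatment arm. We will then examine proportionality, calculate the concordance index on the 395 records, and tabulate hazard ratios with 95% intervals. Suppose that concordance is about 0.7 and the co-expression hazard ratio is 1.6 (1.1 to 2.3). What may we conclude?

Let's start with what a Cox model and its concordance rely on: plenty of events per term, censoring unrelated to prognosis, and reasonably stable hazard ratios. Does this cohort supply those?

Because we fit and score on the same women, some of our 0.7 could be fitted noise. That becomes serious with few events or with predictors picked from many candidates. Here we have about 180 deaths for eight prespecified terms, or roughly 22 per term. As a rough estimate, the optimism is 0.01 to 0.02, which a bootstrap could quantify. It would need to approach 0.1 to change our description, so we can set it aside.

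Next, 28 years is a long time for effects to stay constant. Oestrogen receptor status and grade often matter differently early and late. But we are already examining proportionality, and a moderate departure would simply make the affected hazard ratio an average over follow-up. Deaths from other causes are censored, so we are describing cause-specific hazards, which suits our question in women this young at entry.

We may therefore conclude that the model orders these women moderately well: in about 70% of comparable pairs, the woman who dies of breast cancer sooner has the higher predicted risk. Similar patients would probably give a slightly lower figure. High co-expression is associated with about a 60% higher hazard after adjustment for the other seven terms, with an interval from 10% to 130%. The concordance belongs to the whole model, so measuring the marker's own contribution would require comparing fits with and without it.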